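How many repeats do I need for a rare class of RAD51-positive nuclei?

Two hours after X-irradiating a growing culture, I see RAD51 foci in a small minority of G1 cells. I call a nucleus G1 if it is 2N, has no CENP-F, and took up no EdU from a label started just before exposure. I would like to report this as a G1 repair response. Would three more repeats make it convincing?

Repeats cannot settle this. Cells hit in G2 or mitosis may divide before fixation, and their damaged, EdU-negative daughters will score as G1 every time.

Add parallel sham and irradiated cultures kept in nocodazole, starting at 50 ng/mL, from 1 hour before exposure until fixation. Give the original pair vehicle. Excluding mitotic and 4N cells, calculate irradiated minus sham for each pair. If the G1 response survives the block, it supports your claim. If it disappears while S/G2 cells still form foci, the damage was probably inherited.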